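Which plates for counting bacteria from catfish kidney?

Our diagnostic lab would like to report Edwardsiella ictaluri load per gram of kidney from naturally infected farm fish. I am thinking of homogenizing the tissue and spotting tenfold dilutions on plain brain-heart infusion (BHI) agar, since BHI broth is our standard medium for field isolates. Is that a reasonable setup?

Compare two kinds of plate first. Strain CIP 81.96 gives uncountable patches on plain BHI agar, and bovine liver catalase restores separate colonies. Whether field isolates from kidney behave likewise is an open question, but if so, your loads would be unreadable.

Split one agar batch at 45–50 °C and add filter-sterilized catalase to half, at 100 U/mL. Dry the plates equally, spot the same dilution series on both, and read after overnight and 48-hour incubation at 30 °C. Keep plain agar if separate colonies are equally numerous. Switch to catalase if it improves separation or numbers.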